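Dear colleague,

A soil pseudomonad can yield hardly any extra mutants after a heavy ultraviolet dose, yet plenty after a light one. The heavy dose probably kills the cells that would have been counted. More generally, a stimulus can interfere with the response it provokes, so a capable system looks incapable. Now to your plan.

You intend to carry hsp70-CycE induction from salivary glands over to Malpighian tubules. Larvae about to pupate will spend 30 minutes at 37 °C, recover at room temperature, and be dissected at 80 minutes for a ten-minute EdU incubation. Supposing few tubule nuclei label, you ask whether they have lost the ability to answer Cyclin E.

You too would be judging ability from one severe exposure. Heat is your ultraviolet, and labelled nuclei are your mutants. The suspected harm here is delay, however, so you need several sampling times as well as a lower dose. Otherwise you might call slow nuclei unresponsive.

In salivary glands, 37 °C delays and scatters S phase entry, probably because cells recover unevenly from a transcription block. Thirty minutes at 35 °C brings them in together, 70–90 minutes afterwards. Tubules are untested, so compare both temperatures with unshocked larvae, sampling every ten minutes from 60 to 100 and again at 150. Keep your late larvae, and take their glands too: those given 35 °C should be nearly all labelled at 90 minutes.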